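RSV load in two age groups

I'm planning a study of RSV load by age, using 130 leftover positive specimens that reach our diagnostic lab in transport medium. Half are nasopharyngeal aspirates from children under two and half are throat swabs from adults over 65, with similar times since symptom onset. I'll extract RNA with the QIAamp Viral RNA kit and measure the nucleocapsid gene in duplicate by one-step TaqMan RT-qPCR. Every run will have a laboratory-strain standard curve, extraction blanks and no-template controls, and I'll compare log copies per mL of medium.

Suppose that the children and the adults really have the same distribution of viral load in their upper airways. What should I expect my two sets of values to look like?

The final number counts RNA in transport medium, so it depends on how much airway material reaches the tube. RSV replicates mainly in ciliated epithelium, which is plentiful in the nasopharynx, and is shed into mucus as virions and infected cells. An aspirate removes a substantial volume of this material. A throat swab wipes a largely squamous surface, where virus is sparser and diluted by saliva. It holds roughly a tenth of a millilitre at most, retains some of that in its fibres, and releases the rest into a few millilitres of medium. Saline dilutes aspirates too, but is unlikely to cancel their advantage in both site and quantity.

A twofold recovery difference would shift the values by only 0.3 log. Here a tenfold or greater difference is plausible, and because specimen type coincides completely with age, it will not average out.

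Further losses occur in transit and extraction. RNA can degrade, any clarifying spin discards cell-associated RNA, and mucus can impair recovery or amplification. A short amplicon and column purification should usually keep these effects smaller than the collection difference. The standards, blanks and duplicates can all look excellent, since none passes through sampling. Normalising to a human gene would not repair the comparison either, because throat cells and nasopharyngeal cells are not equally likely to be infected.

The children's values should therefore be clearly higher despite equal airway loads, by one to two logs as a rough estimate, with broad, overlapping distributions. Adult values will lie nearer the detection limit, and the weakest adult infections will be missing because only positives were retained, narrowing the visible gap. An age comparison needs the same specimen type in both groups, such as nasopharyngeal flocked swabs in equal medium volumes. The existing set can only compare children's aspirates with adults' throat swabs.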